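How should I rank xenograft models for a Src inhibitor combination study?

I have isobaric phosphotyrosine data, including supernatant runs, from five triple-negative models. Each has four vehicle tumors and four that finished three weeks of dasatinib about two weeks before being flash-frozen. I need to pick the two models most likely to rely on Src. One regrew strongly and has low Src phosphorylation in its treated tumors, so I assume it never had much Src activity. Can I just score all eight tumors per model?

The natural first move is to average all eight and rank by phospho-Src, counting two weeks off drug as untreated. That would contaminate your baselines. Following weeks of dasatinib, the Src family and its substrates can stay suppressed for roughly one to three weeks, long after plasma clearance. This can happen in regrowing tumors, so your low-Src model may simply be showing its treatment history.

Measure that effect first, then rank using vehicles alone.

1. Gather tumor sizes and exact intervals since dosing. Adjust loading with the supernatant channel medians, because equalizing the enriched channels can hide broad suppression.
2. Within each model, convert every site to log2(treated / mean of vehicles). Test across the five with Benjamini–Hochberg correction and look at the direction in each.
3. Expect negative values for Src family kinases and substrates including CDCP1, annexin, tensin, delta-catenin and protein kinase C delta. Use kinase enrichment on the decreased phosphoproteins to see whether they form a coherent set.
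4. Confirm that the pattern fits dasatinib. Ephrin receptors and DDR1 should be down, and any arm given an unrelated drug should differ. Ask whether size, total protein or immune cells could explain it.
5. Now set the treated tumors aside. For each site, divide a model's vehicle mean by the mean across the vehicle cohort, and keep sites above 1.5-fold.
6. Run kinase enrichment on each model's list, and shortlist those with the strongest Src family enrichment. This may reflect sensitivity better than phosphorylation of the kinases alone.

Do not rank by depth of suppression, since a tumor can grow with the target suppressed. Nor would similar RNA profiles justify pooling the arms, as expression can miss this footprint.

Both the persistence window and the ranking rest on limited evidence. Your step 2 checks the former, and you should compare the shortlist with your on-treatment growth curves before committing animals.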